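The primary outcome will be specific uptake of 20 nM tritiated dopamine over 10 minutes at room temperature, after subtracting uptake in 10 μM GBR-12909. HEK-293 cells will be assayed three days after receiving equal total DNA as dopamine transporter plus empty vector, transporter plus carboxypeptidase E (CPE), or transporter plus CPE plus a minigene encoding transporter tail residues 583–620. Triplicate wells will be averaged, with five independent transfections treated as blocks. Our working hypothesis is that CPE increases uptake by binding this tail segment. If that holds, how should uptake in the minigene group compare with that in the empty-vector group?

The straightforward prediction is that the minigene will bring uptake back towards the empty-vector level. CPE should raise specific uptake, and the free 583–620 peptide should act as a decoy, occupying CPE so that less of it reaches the full-length transporter. Removing a stimulus predicts a return to baseline, with complete competition making the two groups about equal and partial competition leaving the minigene group somewhat higher.

What could upset this is an effect of the peptide that has nothing to do with CPE. The segment includes the terminal PDZ-binding motif and contacts other partners, such as PICK1 and CaMKII, so it might disturb transporter trafficking and push uptake below baseline. For that to dominate, basal uptake would have to depend heavily on endogenous partners that the peptide can sequester. Overexpressed transporter reaches the surface and works well in HEK-293 cells without added neuronal partners, and the decoy leaves the transporter's own tail intact. A large independent effect is therefore not the default expectation, although these three groups cannot exclude a smaller one. With the amount of transporter plasmid held constant and empty vector making up the total, the extra construct also brings no extra DNA load.

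We will average the triplicates and compare groups within each of the five transfections. The key contrasts are CPE against empty vector, which establishes the increase, and minigene against CPE, which tests its reversal. The minigene versus empty-vector difference will be reported with a confidence interval, since a nonsignificant result alone does not establish equality. Uptake clearly below baseline would indicate an additional action and call for a transporter-plus-minigene group.

If the hypothesis holds, we expect uptake in the minigene group to be close to that of the empty-vector group, or slightly above it, and clearly below that with CPE alone.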